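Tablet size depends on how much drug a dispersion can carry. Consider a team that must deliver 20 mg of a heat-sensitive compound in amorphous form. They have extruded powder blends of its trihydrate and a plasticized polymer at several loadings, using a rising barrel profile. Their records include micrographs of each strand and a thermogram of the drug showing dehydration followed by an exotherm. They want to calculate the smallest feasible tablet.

Establish the loading limit with a suitable feeding order before sizing the tablet. The exotherm suggests that the dehydrated drug is briefly disordered. In a powder blend it can recrystallize before the polymer flows, so the existing strands may understate the achievable loading.

Repeat the series with polymer and plasticizer melted upstream. Cool the melt into the dehydration range, below recrystallization, keeping its viscosity around 1,000–10,000 Pa·s. Introduce fully hydrated drug from a second feeder directly before a 90° kneading block, at dry throughput × drug fraction / (1 − hydrate water fraction). Include anhydrous controls, and find the highest loading that appears free of crystals under polarized light.

Then divide the dose by that fraction. If it were 0.10, each tablet would need 200 mg of dry extrudate, plus tableting excipients.

Evidence for this process is limited to one drug and matrix, and loadings around a quarter may leave crystals even with extra heat. Check residual water, dissolution and storage stability before fixing the tablet size.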